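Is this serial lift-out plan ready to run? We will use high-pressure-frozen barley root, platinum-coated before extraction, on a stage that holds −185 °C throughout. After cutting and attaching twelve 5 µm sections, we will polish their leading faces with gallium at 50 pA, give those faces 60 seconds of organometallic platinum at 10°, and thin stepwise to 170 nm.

**Best answer:** People will ask about warming during such a long session, but your stage is comfortably cold. The weaker point is that you smooth one surface by milling in through another that has no protection. Relief on the entry side probably gets printed along the cut, and the next coating inherits it.

Slicing leaves your sections with bare tops, despite the platinum on the block. Even at 50 pA, you risk grooved faces, gaps in their coat, and curtains of uneven thickness across all twelve lamellae.

Add a deposition before the polish. Face the grid towards the injector and cap the tops with organometallic platinum for about 20 seconds. Then face it towards the beam and polish through the cap at 30 kV, where 1 nA is enough. Keep your 60-second face coat. Not every lab sees a benefit, so take one section through to cryo-TEM and look for continuous platinum and minimal streaking before committing the rest.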